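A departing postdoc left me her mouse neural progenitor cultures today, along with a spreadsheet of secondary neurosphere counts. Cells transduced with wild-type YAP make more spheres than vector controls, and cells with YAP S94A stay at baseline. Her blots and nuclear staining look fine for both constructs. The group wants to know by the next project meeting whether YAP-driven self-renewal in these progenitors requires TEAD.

First I must knock down TEAD in progenitors expressing wild-type YAP. Her mutant can't stand in for that experiment, however good the blots look. S94A weakens association with SRF, serum response factor, too, so it can erase a response that would survive or grow without TEAD. Support for the SRF route is slim and comes from mammary cells, which leaves the answer in mine open.

I'll find out which Tead paralogs are expressed and hit them together. That gives me four groups: vector and YAP, each with control or Tead shRNA. Cyr61 and Ankrd1 have to go down before I interpret any counts.

Then I'll work out the extra spheres YAP produces over its matching vector, and divide the extra under knockdown by the extra under control. I'll keep the raw counts beside that ratio in case the baseline moves. If it approaches zero and the cells are healthy, TEAD looks required, and I'll confirm with shRNA-resistant TEAD. A middling value could mean partial dependence or leftover protein. If it stays around one or climbs, I'll deplete Srf next.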